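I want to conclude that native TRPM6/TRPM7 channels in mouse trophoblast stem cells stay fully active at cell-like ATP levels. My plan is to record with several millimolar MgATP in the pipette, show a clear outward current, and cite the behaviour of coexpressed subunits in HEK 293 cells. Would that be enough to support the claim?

The usual argument borrows the MgATP insensitivity of overexpressed heteromers, but my native current will be inhibited, and a visible current says nothing about how much is lost. TRPM6 only raises the IC50 from 1.5 to about 3.2 mM. Assuming complete block at saturation, 1 / (1 + ([MgATP]/3.2)^1.8) predicts about 30% remaining at 5 mM with 2.7 mM EDTA. I'll interleave 0 and 5 mM calculated MgATP in that buffer, read +80 mV at 400 seconds, and fit my own curve if the ratio differs much. I'll drop "fully active" and report the fraction remaining.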